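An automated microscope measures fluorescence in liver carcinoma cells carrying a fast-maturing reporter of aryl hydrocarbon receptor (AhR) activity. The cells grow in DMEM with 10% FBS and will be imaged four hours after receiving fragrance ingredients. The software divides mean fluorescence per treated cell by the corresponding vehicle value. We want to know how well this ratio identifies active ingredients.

After subtracting autofluorescence, let B be basal reporter signal, M the signal induced by the fluid, and S that induced by the ingredient. Assuming additivity below saturation,

fold induction = (B + M + S)/(B + M) = 1 + S/(B + M).

Fresh DMEM activates AhR even when shielded from light, and M can reach roughly 200B. A hypothetical S of 20B then reads as 1.1-fold instead of 21-fold. FBS shrinks M by an unpredictable fraction, so no fixed correction works. We must make M small experimentally.

Therefore, rinse away the medium and expose for four hours at 37°C in calcium- and magnesium-free PBS, using non-toxic doses, matched solvent, triplicates and a known agonist. Verify attachment, image, and divide by vehicle in that fluid.

S also depends on the fluid, so rankings can invert. Repeat key comparisons in pure adult human serum, where M remains small.

The size of M is uncertain for this reporter. Estimate it across several days by imaging vehicle in each fluid with and without the antagonist CH-223191 at 10 µM.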